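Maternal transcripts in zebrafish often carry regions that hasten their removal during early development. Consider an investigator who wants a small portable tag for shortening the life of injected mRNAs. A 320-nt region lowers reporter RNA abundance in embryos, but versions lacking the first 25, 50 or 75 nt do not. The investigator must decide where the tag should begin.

A run of inactive deletions can arise in two ways. The cuts may remove necessary sequence, or they may leave something harmful, such as part of a dispensable stem-loop that now pairs with the functional region. Adjacent deletions can leave much the same remnant, so neither their agreement nor replication separates these explanations. Deleting the entire structure can, because restored activity shows that it was unnecessary.

First obtain a predicted or probed secondary structure. Choose endpoints that eliminate whole domains, as cuts in unpaired sequence can also fail. Distribute them throughout the region, continuing beyond the inactive deletions, and cluster several at 5–10 nt intervals just past the inner edge of each domain. Lacking a dependable model, use 20–25 nt intervals.

Express retained activity as (construct − no element)/(full length − no element). For a destabilizing element, both differences are negative, so full activity still equals one. Base the threshold on control variability.

**The shortest reproducibly active construct sets the provisional boundary, however many longer constructs fail.** Active neighbors strengthen the assignment. The search ends only when further deletions, including one removing the next complete domain, stay inactive. If activity never reappears, the original boundary holds.

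After mapping both ends, join the two trims in one construct to expose any redundancy between them. Confirm that it uses the original pathway, whose inhibition should stabilize reporters carrying either fragment or parent. Internal mutagenesis comes afterward. Each internal deletion is compared with a scrambled replacement of the same size and with constructs restoring length at either end. Rescue implicates length or spacing. Lastly, assay the core and the complete region at a second site, and keep flanking sequence when transferring the tag.

Recovery after deeper deletion rests on limited evidence, and its frequency is unknown. New junctions or altered spacing could explain it as well as misfolding could. The extended series reveals whether it occurs in a given element.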